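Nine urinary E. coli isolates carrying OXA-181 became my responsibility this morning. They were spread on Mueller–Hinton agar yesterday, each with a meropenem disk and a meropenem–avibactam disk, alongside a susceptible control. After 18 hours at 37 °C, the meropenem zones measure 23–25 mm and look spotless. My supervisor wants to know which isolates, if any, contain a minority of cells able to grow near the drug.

These plates must go back into the incubator, control included, until they reach 40 hours in total. Survivors in OXA-48-like producers can be too slow to show overnight, however wide the zone. I will photograph everything first, keep today's diameters for the susceptibility categories and enter all nine as undetermined.

Tomorrow I will compare each zone closely with its photograph, since there may be only a few new colonies. If they are discrete and prove to be E. coli, that isolate is positive at 40 hours. If the zone remains empty, it is screen-negative, although cells rarer than about one in 100,000 could escape me.

My worry about ageing meropenem is a reason to keep the controls running just as long. Growth inside the susceptible strain's zone means I repeat the run. Colonies around meropenem alone, with none around the combination, would point to an avibactam-sensitive enzyme.

That enzyme might also destroy drug locally, so late colonies are not proof. I will promptly compare their MICs with the parent's and arrange population analysis profiling.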